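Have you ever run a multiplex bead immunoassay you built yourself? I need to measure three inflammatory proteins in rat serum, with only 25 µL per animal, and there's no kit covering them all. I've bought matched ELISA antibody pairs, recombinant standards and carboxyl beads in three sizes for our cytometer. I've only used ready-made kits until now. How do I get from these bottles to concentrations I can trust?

I haven't done bench work, but I'd build three single assays, then combine them.

1. Couple each capture antibody, free of BSA, Tris and azide, to one bead size using EDC/sulfo-NHS in MES at pH 6. Start near 5 µg per million beads, then block.
2. Using 2,000 beads per analyte per well, titrate biotinylated detection antibody (0.25 to 2 µg/mL), followed by streptavidin-PE.
3. Combine, testing each antigen alone for cross-reactivity. Check that doublets miss the larger beads' gates.
4. Fit eight standards, using median fluorescence and a five parameter logistic curve.
5. In pooled rat serum, require parallel dilution, 80 to 120% spike recovery and CVs below 15%. If recovery fails, dilute further.

Only then run your animals, with a pooled control per plate. Duplicate 25 µL wells at fourfold dilution use half your serum.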